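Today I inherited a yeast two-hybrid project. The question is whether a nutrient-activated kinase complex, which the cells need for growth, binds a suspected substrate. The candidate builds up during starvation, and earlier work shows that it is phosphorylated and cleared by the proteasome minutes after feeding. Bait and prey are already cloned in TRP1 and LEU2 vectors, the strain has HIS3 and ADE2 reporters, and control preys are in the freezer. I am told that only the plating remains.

Plating the cells feeds them, and feeding destroys this prey. A blank result on normal agar would therefore tell me very little about binding.

My first thought is to inhibit the kinase, but I need colonies. A dose that protects the prey may arrest growth, while one that permits growth may not protect it. I would also be disturbing my own bait. Blocking the proteasome lets even phosphorylated prey accumulate, and a standard reporter strain can still grow on the following plates.

1. I will make synthetic dextrose −Leu/−Trp for the growth control, plus −Leu/−Trp/−His and −Leu/−Trp/−Ade. Selecting for both reporters together could lose a weak signal.
2. I will dissolve MG-132 at 7.1 mg/mL in DMSO, which is 15 mM.
3. Once the autoclaved agar is near 55°C, I will add 5 mL of stock and 0.3 mL of 10% SDS per liter. The final levels are 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Without the SDS, little drug gets in.
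4. I will pour a parallel set with DMSO and SDS alone.
5. Every plate will receive tenfold dilutions, from an OD600 of 1, of the bait with the candidate and with each control prey.
6. I will score after three days at 30°C.

I am looking for the candidate to outgrow the negative control on the same selection, with similar growth on −Leu/−Trp. Dependence on MG-132 would fit binding masked by turnover. If the controls struggle only on the drug plates, I will reduce the dose.

These concentrations have not been optimized, so I will trust a negative only after a blot shows that treatment raises the prey level. A positive needs an in vitro binding or kinase assay, since many other proteins will be stabilized too.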